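Whenever you average things that respond differently, a large change in one becomes a small change in the whole. Take the illusion of owning both your real hand and a rubber hand brushed beside it. Substitute a wrong-sided rubber hand and ownership fades, while the doubled touch largely remains. Average the questionnaire and you may miss the effect.

Or take cells eating holes in a gelatin film. They make some underneath themselves and others at a distance, probably with enzymes carried in vesicles. The distant kind can change far more, and you see how much only by counting them apart.

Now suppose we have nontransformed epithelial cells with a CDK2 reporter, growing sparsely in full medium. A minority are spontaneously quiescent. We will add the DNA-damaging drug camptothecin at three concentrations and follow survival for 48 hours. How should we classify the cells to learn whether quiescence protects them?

The tempting category, "cycling at dosing", is our averaged questionnaire. Under stress, many of these cells withdraw into quiescence and survive better than their companions. Pool them, and protection shrinks, perhaps until we deny it. Unlike questionnaire items or holes, though, our subgroups cannot be told apart in one sitting, since they emerge over time.

So we must go on classifying after treatment. Image every 12 minutes, starting a day before dosing, and distinguish already quiescent, converting and persistently cycling lineages. As a starting rule, count conversion when daughters hold a cytoplasmic-to-nuclear ratio of 0.5 or less from three hours after anaphase, or when an active cell falls below 0.6 without dividing. Plot each class's survival, then recheck using only deaths after most conversions. Finally, test p21 knockouts, which lack spontaneous quiescence, for a survival deficit greater under drug than under vehicle.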